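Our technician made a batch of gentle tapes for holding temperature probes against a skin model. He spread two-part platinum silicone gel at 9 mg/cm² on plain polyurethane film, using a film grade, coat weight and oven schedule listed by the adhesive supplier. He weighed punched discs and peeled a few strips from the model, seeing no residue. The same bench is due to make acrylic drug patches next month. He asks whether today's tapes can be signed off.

A strip peels cleanly when its gel has cured and holds its support more firmly than the test surface. Over a solvent-cast acrylic drug matrix, coats around 10 mg/cm² or below are doubtful because cure can be incomplete, so thorough drying and a heavier coat are advisable. These tapes have only plain film beneath the gel, with no drug matrix or casting solvent to interfere. The supplier's conditions therefore apply, and his clean peels can be taken at face value. Sign off the tapes at their present coat weight.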